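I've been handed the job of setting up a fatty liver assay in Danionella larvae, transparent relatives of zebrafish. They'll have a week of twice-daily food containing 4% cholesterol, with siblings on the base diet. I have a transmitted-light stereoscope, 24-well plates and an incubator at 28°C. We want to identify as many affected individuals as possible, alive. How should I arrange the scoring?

The easy course is to take them straight from the feeding tank, but then I'd be judging each animal while nothing is being asked of it. Properties that emerge under strain get underestimated that way. Bonds between two membranes can look immobile when left to thermal motion, yet move aside readily when a swelling water blister pushes them.

For these fish the push could be hunger. In zebrafish larvae, fasting brings out cholesterol-induced opacity, perhaps by moving stored fat to the liver, and early scoring misses a quarter to a third of responders. I suspect I'd discard affected Danionella too, though kinship doesn't prove it.

I'll plan around 48 hours without food, since stopping at 24 gains little in zebrafish. First I'll put larvae from both diets in separate wells of clean water and image each at 0, 24 and 48 hours, with exposure fixed. Oil Red O on a subset should tell me whether darkness means fat. I'll adopt the two-day fast if it finds the most dark livers while leaving the controls clear.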